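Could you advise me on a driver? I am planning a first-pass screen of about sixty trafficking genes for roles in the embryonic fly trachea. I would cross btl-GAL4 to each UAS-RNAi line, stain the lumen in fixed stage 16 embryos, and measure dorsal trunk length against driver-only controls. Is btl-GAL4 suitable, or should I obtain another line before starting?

Yes, btl-GAL4 suits this screen. The trouble with btl comes when embryo cells are sorted on its direct reporter and their RNA is read as tracheal, because that sample includes plenty of transcripts from other tissues. You will be measuring the tube itself in whole embryos, so sort purity never enters your result. You need a driver that is active in trachea, and this one is. Raise the crosses and controls at one temperature, measure stage-matched trunks blind, and retest hits with independent RNAi lines. Go ahead and set up the crosses.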